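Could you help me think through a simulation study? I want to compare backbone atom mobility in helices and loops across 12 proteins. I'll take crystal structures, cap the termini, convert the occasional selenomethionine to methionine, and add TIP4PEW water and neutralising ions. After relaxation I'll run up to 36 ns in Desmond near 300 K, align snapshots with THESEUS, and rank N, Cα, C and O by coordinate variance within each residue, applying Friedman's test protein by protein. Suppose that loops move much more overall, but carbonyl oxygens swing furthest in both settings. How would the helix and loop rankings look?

Because you rank within residues, each atom is compared only with its immediate neighbours. Multiplying all four variances by ten, or adding the same amount to each, leaves their ranks untouched. The extra mobility of loops therefore largely drops out.

That cancellation is imperfect, since a hinging loop moves atoms further from the pivot more, and slow loop motions may be poorly sampled in 36 ns. This could shuffle closely matched atoms and soften the average ranks. To displace oxygen, though, it would have to consistently favour another atom type, which is unlikely and contrary to your supposition. Alignment also treats the regions differently, because THESEUS downweights mobile atoms, but the resulting frame is shared by all four atoms of a residue and should barely affect their order.

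Expect the helix and loop rankings to look much alike, with oxygen highest in both and N, Cα and C closer together below it. Their finer order may differ, and your supposition doesn't fix it. Similar rankings would mean that the same atom moves most in both settings. To show how much more the loops move, report the variances or RMS fluctuations alongside the ranks.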